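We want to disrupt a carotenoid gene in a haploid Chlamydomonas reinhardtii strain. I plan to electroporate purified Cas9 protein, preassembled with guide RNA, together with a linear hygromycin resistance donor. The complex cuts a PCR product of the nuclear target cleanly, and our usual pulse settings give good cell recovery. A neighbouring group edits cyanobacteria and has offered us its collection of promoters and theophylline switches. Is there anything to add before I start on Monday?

Go ahead with your plan. Those parts matter when cells make Cas9 from a resident plasmid, particularly in Synechocystis with its many chromosome copies. There, leak kills transformants and weak induction leaves copies unedited. The remedy is Ptrc with its 5′ UTR and constant region plus tight riboswitch B, followed by curing with PnrsB and LVA-tagged MazF.

You are delivering purified protein against a haploid nuclear target. There is no Cas9 gene to leak or induce, and the complex disappears through degradation and dilution, so you have no expression cassette to tune or editing plasmid to remove.

Prepare fresh complex and electroporate it with the donor at your established settings. Include a donor-only sample and a sample with neither component. Let the cells recover as usual, then plate on hygromycin, using dim light if the mutant may be light-sensitive. Screen by PCR across the target and the insertion junctions, because resistance can also arise from integration elsewhere. Sequence the candidates, streak them to single colonies, and compare pigments in several independent mutants.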